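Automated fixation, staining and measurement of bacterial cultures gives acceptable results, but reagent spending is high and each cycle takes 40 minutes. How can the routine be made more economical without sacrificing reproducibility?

I'd start by scaling down the reaction volume at unchanged concentrations, then overlap the incubations. Both preserve the chemistry that already works. First, log the time and reagent cost of each step for one cycle, because priming, rinsing and counting beads can cost more than the dye.

Try halving sample and reagent volumes together, keeping cell density constant. Stay within the dispenser's precise range, often above 5 to 10 µL, and use a more dilute working stock if necessary. Shorter tubing cuts priming losses, while small dye aliquots reduce waste. If beads only track instrument stability, run them at the start, the end and every tenth sample. Keep them in every tube if they provide your counts or normalisation.

If you wash with FlowClean between samples, try 1% in ultrapure water followed by two water rinses. Stronger solutions don't reliably remove more cells, and 10% or neat cleaner can distort DAPI patterns, probably through leftover protease and detergent. The best strength may differ on your system, so check patterns against hand-stained samples.

For throughput, prepare the next sample while the previous one incubates, keeping each sample's timing identical. Two staggered chambers could deliver a result about every 20 minutes. With only one, test fixation and staining separately at 50%, 75% and 100% of their current times, at controlled temperature. Choose the shortest time safely on the signal plateau, where small delays matter least. Around 10,000 to 20,000 cell events usually suffice for counts or simple DNA profiles, although complex communities need more.

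If you only need total counts, unfixed cells stained with 1× SYBR Green I for about 10 minutes at 37°C, without washing, are a good alternative. For resolved DNA peaks, keep fixation and consider batching samples to share startup and cleaning costs.

Change one thing at a time, then compare the final and original routines on split samples in triplicate over three days, including exponential and stationary cultures. Set limits beforehand, such as counts within 10% and no meaningful loss of precision or peak resolution. Trim rinses last, checking that patterns hold and that a blank after your densest sample shows no more carryover than before. A shared syringe and chambers can carry over a few percent even when well washed. If a change fails, restore that step and keep the other savings.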